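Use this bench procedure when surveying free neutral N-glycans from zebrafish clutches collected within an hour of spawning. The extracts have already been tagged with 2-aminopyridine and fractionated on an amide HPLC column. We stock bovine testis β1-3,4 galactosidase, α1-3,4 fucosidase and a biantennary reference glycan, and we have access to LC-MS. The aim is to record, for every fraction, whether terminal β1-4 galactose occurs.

The customary test digests each fraction and calls unmoved peaks negative. It misses antennae ending in Galβ1-4Gal, a cap that resists the bovine enzyme and blocks fucosidase too, even while the reference digests perfectly.

1. Assign compositions first, because mass reveals what digestion misses. Use [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076.
2. Flag surplus hexose. With one core GlcNAc, Hex5HexNAc3dHex2 fits two Lewis x antennae. Additional hexoses suggest caps, although mannose could explain them.
3. Apply fucosidase, then galactosidase, beside inactive-enzyme controls. Losses of 146 and then 162 Da indicate uncapped antennae.
4. Fragment resistant peaks and partial products. Hex2HexNAc1dHex1 supports a cap but leaves linkage open.
5. Establish linkage with a β1-4-specific enzyme, authentic standards, or methylation analysis and NMR. Test any enzyme on known Galβ1-4Gal first, since its activity there cannot be assumed.
6. Enter "present" only with linkage evidence, and "absent" only when it is excluded for every peak. Otherwise enter "resistant, unresolved," because failed digestion settles nothing.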